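A membrane biochemist would assume that a potent inhibitor works wherever its target is active. Yet I read that a greasy compound can barely inhibit a transporter in short, saturated lipids while working well in native-like ones, possibly because it enters the first membrane poorly.

Something similar affects antibiotic tests on catheter pieces implanted under rodent skin. A useful drug can seem inert against bacteria in intact tubes, probably because tissue plugs keep it out. Splitting the tubes can reveal its activity. In both cases, a weak response may say more about the enclosure than its occupant.

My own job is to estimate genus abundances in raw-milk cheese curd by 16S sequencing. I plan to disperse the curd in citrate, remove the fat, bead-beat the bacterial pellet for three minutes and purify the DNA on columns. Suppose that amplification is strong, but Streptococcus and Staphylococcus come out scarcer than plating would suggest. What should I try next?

I would be trusting one treatment to open many kinds of enclosure, and whatever stays shut goes undercounted. Cell walls correspond to the lipid and the plug, although here DNA has to get out. I could mistake poorly opened cocci for minor members of the curd.

In raw milk, beating alone can lower both genera's shares and Shannon diversity without hurting amplicon yield, probably because some walls survive. Labs report mixed results, and for curd this is only my suspicion.

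I can't exchange walls as one exchanges lipids, so I'll try weakening them. Replicate pellets will be beaten with and without a pretreatment: lysozyme plus 100 U mutanolysin for 30 minutes at 37 °C, then proteinase K for 30 minutes at 55 °C. Since extra force needn't improve accuracy, I'll also try gentle and hard beating on a whole-cell mock community containing both genera, Gram-negatives and Corynebacterium, and keep the setting closest to its known composition.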